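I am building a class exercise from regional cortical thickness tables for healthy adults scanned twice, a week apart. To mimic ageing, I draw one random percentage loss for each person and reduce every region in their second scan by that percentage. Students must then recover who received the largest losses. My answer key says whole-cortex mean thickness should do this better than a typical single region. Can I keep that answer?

Marking the mean down as no better than a typical region would be a mistake here. That expectation belongs to real ageing, where regions thin at different rates and averaging removes true variation along with noise. You apply one percentage throughout each person's cortex, so the mean retains all the imposed variation while cancelling part of the error.

Keep your answer. Have students calculate percentage loss between the two scans for each measure, then correlate it with the assigned losses. With the signal identical everywhere, lower rescan error means better recovery.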